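To estimate how much hormone a molting crab releases, physiologists dissect its storage organs and measure what remains. One hormone, however, is concentrated in small regions that tear away easily. An incomplete organ can look emptied while an evenly spread control peptide looks fine.

Protein chemists face something similar when they centrifuge a partly digested complex to map its binding regions. The bulk sediments normally, yet a strongly labeled piece can stay behind, possibly freed by detergent. In each case, a reassuring check overlooks a selective loss.

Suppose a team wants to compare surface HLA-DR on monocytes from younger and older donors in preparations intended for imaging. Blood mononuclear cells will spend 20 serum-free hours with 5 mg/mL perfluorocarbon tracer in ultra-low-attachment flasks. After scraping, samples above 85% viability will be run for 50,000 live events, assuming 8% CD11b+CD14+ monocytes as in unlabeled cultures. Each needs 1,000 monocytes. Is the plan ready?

Here too, a test of the collected material cannot vouch for what escaped collection. Viability reassures much as the crab's control peptide does, while monocytes may remain on the plastic or lose their identifying CD14. Neither mechanism is proven, but the age comparison could rest on a few atypical cells.

The plan needs revising. Such labeling can shrink the measured monocyte share 8- to 17-fold despite careful harvesting. On the slender evidence available, allow for 5–12% of the unlabeled frequency and budget 250,000 live events. Because extra events cannot make survivors representative, also check absolute monocyte yields against unlabeled cultures in both age groups.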